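Rising fluorescence is used to follow crosslinking in gels of silk and tissue matrix. The matrix has a glow of its own, however, which drops when the crosslinking reagents are added, possibly through oxidation. Crosslinking then reads low, and matrix-only wells are needed to reveal the dip. Whenever a specimen's other ingredients emit in the measuring band, their behaviour is attributed to the target.

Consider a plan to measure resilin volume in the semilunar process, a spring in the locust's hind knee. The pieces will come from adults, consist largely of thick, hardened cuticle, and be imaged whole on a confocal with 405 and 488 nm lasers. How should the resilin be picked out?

Choosing blue autofluorescence would put resilin in the position of the crosslinks and cuticle in that of the matrix. In froghopper and planthopper springs, cuticle fluoresces blue at 405 nm and cannot be adequately distinguished from resilin. The same should be suspected in locusts, where it would inflate the volume. There is no dip to track here, so the separation must come from colour.

Try the method that works in those insects. First photograph the resilin under wide-field ultraviolet. Stain overnight with 0.01 mg/ml Acridine Orange in PBS with 1% Triton X-100, and clear. Image resilin at 488 nm (emission 520–580 nm) and cuticle at 405 nm (410–465 nm). The dye is not specific to resilin, so measure locust volumes only if the stained regions agree with the ultraviolet photographs.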